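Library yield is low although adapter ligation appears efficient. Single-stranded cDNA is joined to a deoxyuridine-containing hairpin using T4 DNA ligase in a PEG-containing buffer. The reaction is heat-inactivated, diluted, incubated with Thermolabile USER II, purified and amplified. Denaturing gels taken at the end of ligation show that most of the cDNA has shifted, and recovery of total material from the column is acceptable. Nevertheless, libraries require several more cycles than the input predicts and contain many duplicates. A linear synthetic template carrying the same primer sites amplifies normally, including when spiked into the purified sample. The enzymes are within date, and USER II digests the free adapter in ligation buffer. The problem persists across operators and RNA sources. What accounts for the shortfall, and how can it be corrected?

Most likely, the ligated hairpins remain unopened and amplify poorly. Neither control tests this, since one lacks a hairpin and the other omits the complete, heated reaction.

1. The likeliest cause is digesting in the heated ligation, where USER II can leave most product uncut even after dilution. The reason is unclear. Purify first on a column that retains short single strands, digest with 2 units in 20 µL of rCutSmart for 15 minutes at 37°C, then purify again before PCR.
2. Excess adapter may compete for enzyme. Reduce it or remove it by size selection.
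3. The uracil may be unpaired in the product, hindering cleavage. Try standard USER or move it into the stem.

Split one ligation between the current method, cleanup first and no USER, then compare by denaturing gel and qPCR. Rescue by cleanup supports the first two causes. Redigest any retained unamplified material in fresh buffer and retitrate the PCR, since extra cycles cannot restore complexity.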